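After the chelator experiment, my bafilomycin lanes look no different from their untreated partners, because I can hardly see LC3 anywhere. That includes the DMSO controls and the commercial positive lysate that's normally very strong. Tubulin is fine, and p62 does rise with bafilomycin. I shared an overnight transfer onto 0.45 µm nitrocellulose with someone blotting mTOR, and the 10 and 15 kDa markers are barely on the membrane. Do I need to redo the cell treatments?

No, not if you have lysate left. LC3 almost certainly passed through the membrane. It runs at about 14 to 18 kDa, and losing both the small markers and the positive control points to the transfer. An overnight run onto 0.45 µm nitrocellulose suits mTOR but retains small proteins poorly. The p62 rise also suggests that your bafilomycin worked.

Rerun the same samples with a transfer of their own:

1. Load 20 to 30 µg per lane on a 15% or 4 to 20% gel, including the positive lysate. Stop before the dye front runs off.

2. Use 0.2 µm PVDF, wetted in methanol, and transfer buffer containing 20% methanol and no SDS. Nitrocellulose with 0.2 µm pores is a reasonable substitute, though PVDF holds LC3-II better.

3. Wet transfer cold at 100 V for 45 to 60 minutes, or use semi-dry at about 15 V for 20 to 30 minutes. Put a second membrane behind the first to catch anything passing through.

4. Check that the 10 and 15 kDa markers are strong, and stain with Ponceau before blocking. Drying the PVDF and rewetting it in methanol helps retention.

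5. Probe overnight at 4 °C with freshly diluted LC3 antibody, typically at 1:1,000.

If LC3 appears on the backing membrane, shorten the transfer. If the small markers are retained but the positive lysate stays blank, try another antibody aliquot and check the secondary. If only your samples are blank, suspect degradation, since LC3 tolerates repeated freezing and thawing poorly. That, or running out of lysate, would be the reason to repeat the treatments. When material is scarce, test the transfer with the commercial lysate first.

Don't draw anything about the chelator from this LC3 blot. On the new one, compare LC3-II normalised to tubulin within each bafilomycin pair, and confirm that it rises in the DMSO pair before interpreting the others.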